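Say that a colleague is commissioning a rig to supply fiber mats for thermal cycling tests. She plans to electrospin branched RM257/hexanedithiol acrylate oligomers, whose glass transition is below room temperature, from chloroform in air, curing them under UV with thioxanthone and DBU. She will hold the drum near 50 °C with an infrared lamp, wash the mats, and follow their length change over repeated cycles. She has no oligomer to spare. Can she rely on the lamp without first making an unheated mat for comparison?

Yes. Her oligomers, solvent and curing agents are the ones for which infrared warming of the collector gives better defined fibers and better aligned mesogens. A cool drum might seem the cautious choice for such a soft material, but it yields poorer mats. With nothing to spare for a comparison, she should use the lamp.

The cycling tests also need a network that moves, so she should prepare it as follows.

1. Choose the blend by its theoretical crosslink density, (4 − 3R)/(2Mn + RM). R is twice the moles of tetrathiol divided by the moles of oligomer, Mn is the mole-weighted average precursor molar mass, and M is the tetrathiol molar mass. With masses in kg/mol, aim near 1.15 mmol/g, using 0.9–1.4 as a guide. Heavily crosslinked mats align but do not actuate without load.
2. Mix the precursors cold with the tetrathiol PeTT in dichloromethane, add DBU, and stir for 24 hours at 40 °C. Keep R below 0.5 to avoid microgels.
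3. Dissolve the product in chloroform at 0.3 g/mL, or higher for short precursors, with 8–16% thioxanthone and 12–20% DBU by oligomer mass.
4. Bring the drum surface to about 50 °C with a 250 W infrared lamp, in a 26 °C chamber.
5. Spin at 20 kV and 1 mL/h through a 0.51 mm needle, 20 cm from a 3 cm diameter drum turning at 5000 rpm. Cure with 365 nm light at 0.4 W/cm².
6. Wash in dichloromethane. Inspect an offcut by electron microscopy for fiber shape and by polarized microscopy for alignment, as one can be good without the other.

At the optimum crosslink density, she can expect an unloaded mat to change length by about one third between 30 and 125 °C. She should put all her material into the heated run and cut her cycling specimens from it.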